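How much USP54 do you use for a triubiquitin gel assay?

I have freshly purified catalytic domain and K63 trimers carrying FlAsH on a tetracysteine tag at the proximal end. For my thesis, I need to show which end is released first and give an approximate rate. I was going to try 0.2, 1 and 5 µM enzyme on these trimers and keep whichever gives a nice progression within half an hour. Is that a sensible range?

The FlAsH on your trimers matters more than the range. That dye impairs USP54, so your titration would select enough enzyme to mask the interference, and you would still underestimate its activity.

Find your working concentration with unlabeled trimers instead. A reasonable first try is 300 nM enzyme on 3 µM chains at room temperature, in PBS containing 5 mM DTT.

To tell the ends apart, remake the substrate with just one cysteine, in a short tail replacing the proximal ubiquitin's last glycine. Attach TAMRA–maleimide there at 1.1 equivalents, quench with DTT, and clean up by dialysis and size exclusion. Simply desalting your present stock is unreliable, because the bound dye could be the culprit.

Before tuning anything else, check on a Coomassie gel that the TAMRA and unlabeled trimers are consumed at similar speeds. Then sample between 1 and 60 minutes. Fluorescent monomer appearing early, alongside dark dimer, shows that the proximal ubiquitin leaves first. For the thesis, fit the surviving trimer fraction to exp(−k_obs·t) and call the result an apparent rate.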